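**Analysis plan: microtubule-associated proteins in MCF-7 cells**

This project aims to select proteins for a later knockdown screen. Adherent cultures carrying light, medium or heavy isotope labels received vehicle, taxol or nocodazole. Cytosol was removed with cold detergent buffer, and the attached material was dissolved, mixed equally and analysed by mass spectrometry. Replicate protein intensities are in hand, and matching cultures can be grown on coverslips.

**Interpretation.** Each change will be read as gain on other retained structures minus loss from microtubules. We will not assume a fixed background, because nocodazole can increase residual dynein, dynactin, BICD2 and LIS1, apparently through recruitment to the nuclear envelope. These proteins will not serve as normalisers or depletion controls.

**Quality check.** Tubulin and either EML4 or MAP4 must decrease with nocodazole.

**Decreases.** We will order proteins by normalised log2(nocodazole/vehicle) across replicates, most depleted first. Sliding windows of ten will be tested for microtubule annotation enrichment, and the list will end where ten consecutive windows show none. Taxol enrichment is optional, since taxol displaces some true binders.

**Increases.** These will form a separate relocation list, with priority for complexes whose members rise together. Unchanged or increased proteins will not be labelled non-binders.

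**Validation.** Candidates will be imaged under vehicle and nocodazole, before and after extraction, beginning at the nuclear rim for increases. This check is necessary because the expected fractionation pattern derives from one human line, and some partners' relocation is inferred.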